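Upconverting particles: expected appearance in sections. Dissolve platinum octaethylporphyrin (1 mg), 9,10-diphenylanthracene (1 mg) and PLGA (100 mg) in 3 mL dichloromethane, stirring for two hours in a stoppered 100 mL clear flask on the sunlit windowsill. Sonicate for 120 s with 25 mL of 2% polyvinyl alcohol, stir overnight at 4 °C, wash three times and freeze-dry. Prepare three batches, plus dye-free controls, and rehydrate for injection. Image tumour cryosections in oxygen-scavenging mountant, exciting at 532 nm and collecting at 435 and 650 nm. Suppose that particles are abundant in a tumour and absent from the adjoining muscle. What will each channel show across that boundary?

Your two channels depend on different things. The 650 nm signal is porphyrin phosphorescence and needs only intact platinum octaethylporphyrin. The 435 nm signal needs triplet transfer to intact diphenylanthracene, followed by annihilation between two of its triplets. Ordinary tissue autofluorescence excited at 532 nm cannot supply that blue light, and particles with no working diphenylanthracene would still glow red.

That makes the windowsill step important. In sunlit, aerated dichloromethane, the porphyrin efficiently generates singlet oxygen, which converts diphenylanthracene into an endoperoxide that cannot upconvert. Could that consume most of it? You have about 3 µmol of diphenylanthracene against roughly 800 µmol of headspace oxygen, so the stopper offers no protection. Singlet oxygen is relatively long-lived in this solvent, and two hours of sun should supply many times the photons required. I would expect nearly complete loss, with the more robust porphyrin largely surviving. The scavenging mountant prevents oxygen quenching during imaging but cannot reverse this earlier reaction.

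Expect bright, punctate 650 nm emission in the tumour, dropping to background in muscle, while 435 nm stays at or near background on both sides and shows no useful boundary. All three batches should fail alike, resembling the dye-free controls in blue despite abundant particles. To recover upconversion, remake them in foil-wrapped or amber glass and keep subsequent steps dark. Before injecting, check for diphenylanthracene's structured absorption at roughly 350 to 400 nm, allowing for porphyrin overlap, and confirm blue emission from deoxygenated particles under 532 nm excitation.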